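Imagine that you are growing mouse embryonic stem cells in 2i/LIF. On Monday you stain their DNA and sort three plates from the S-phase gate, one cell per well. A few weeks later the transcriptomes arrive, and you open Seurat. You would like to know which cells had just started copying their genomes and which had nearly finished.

Expect the default scoring to call most of them G1. Zero-centered scores would suggest a quarter, but both scores can run negative, and G1 is simply the fallback. Keep those cells. The few S calls tend to mark early S, and the G2/M calls late S.

To order them properly, collect cells for paired DNA and RNA sequencing, calculate each one's percentage of genome replicated, and choose genes that track it. Borrowed markers transfer poorly. Few lines have been examined, so check your ordering against the DNA.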